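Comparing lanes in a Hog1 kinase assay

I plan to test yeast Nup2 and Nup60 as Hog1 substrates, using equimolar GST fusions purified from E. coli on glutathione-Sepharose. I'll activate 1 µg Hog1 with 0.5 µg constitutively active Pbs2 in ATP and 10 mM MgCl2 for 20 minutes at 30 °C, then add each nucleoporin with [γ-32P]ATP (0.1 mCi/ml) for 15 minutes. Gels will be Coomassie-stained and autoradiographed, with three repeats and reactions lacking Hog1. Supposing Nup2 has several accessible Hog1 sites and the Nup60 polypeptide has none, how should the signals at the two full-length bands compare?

Full-length GST-Nup2 should give a clear, Hog1-dependent radioactive band, while full-length GST-Nup60 should show little or no signal above background, even though Coomassie staining confirms that both are present. That pattern should hold across the three repeats.

Constitutively active Pbs2 phosphorylates and activates Hog1 during the preincubation. Once labelled ATP and substrate are added, Hog1 can transfer 32P to the accessible sites on Nup2, potentially adding several phosphates per molecule. Nup60 offers no equivalent acceptors.

A microgram of activated kinase is a generous amount, so it is reasonable to ask whether it would label any GST fusion. For that to erase the difference, Hog1 would have to phosphorylate the shared tag or unfavourable residues about as efficiently as several real sites. However, Hog1 is a MAP kinase that strongly prefers accessible serine or threonine followed by proline, and it retains that preference at high concentration. Folded GST is a poor substrate, and with equimolar fusions any trace labelling of the tag would be similar in both lanes. A long exposure might reveal a faint Nup60 band, but nothing approaching the Nup2 signal.

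Align the autoradiograph with the stained gel to identify the full-length fusions, as the kinases can pick up label themselves. Loss of the Nup2 signal when Hog1 is omitted will then support the conclusion that Nup2 is a direct Hog1 substrate in vitro and Nup60 is not.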